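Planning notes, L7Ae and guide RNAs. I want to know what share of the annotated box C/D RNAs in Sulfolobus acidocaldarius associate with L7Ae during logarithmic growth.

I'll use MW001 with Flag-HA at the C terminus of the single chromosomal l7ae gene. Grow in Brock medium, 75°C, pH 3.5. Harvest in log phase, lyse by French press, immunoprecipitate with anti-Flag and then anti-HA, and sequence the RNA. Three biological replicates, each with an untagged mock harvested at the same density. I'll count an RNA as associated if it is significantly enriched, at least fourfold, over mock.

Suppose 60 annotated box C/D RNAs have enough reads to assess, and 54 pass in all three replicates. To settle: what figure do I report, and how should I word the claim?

The tag sits on the only copy of L7Ae, which serves the ribosome as well as the guide RNPs, so could I be sampling sick cells? A serious loss of function should be incompatible with ordinary log-phase growth, and any marked lag will be obvious as I grow the mock to the same density. A milder defect would tend to weaken binding and cost me positives. It would hardly create fourfold enrichment of 54 RNAs through two purifications in three replicates, especially RNAs whose C and D boxes form the kink-turn that L7Ae normally binds. The tag does not change the reading.

The figure is 54/60, or 90%, with the assessable RNAs as the denominator.

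I will write, "During logarithmic growth, 54 of the 60 annotated box C/D RNAs with sufficient coverage (90%) co-purified with Flag-HA-tagged L7Ae, showing significant enrichment of at least fourfold over untagged mock in all three biological replicates." The remaining six will be listed as not meeting the criterion.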